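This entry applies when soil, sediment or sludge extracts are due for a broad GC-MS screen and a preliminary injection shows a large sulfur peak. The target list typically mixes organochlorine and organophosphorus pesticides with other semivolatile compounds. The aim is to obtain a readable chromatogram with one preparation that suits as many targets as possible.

1. Select high-purity, 10–40 mesh copper. The familiar pesticide warning concerns fine powder, so defaulting to tetrabutylammonium sulfite is unnecessary. Granules typically return about 85–90% from solvent.
2. Strip the oxide with concentrated hydrochloric acid. Triple-rinse successively with ultrapure water, methanol and dichloromethane, because leftover acid may damage analytes.
3. Add half-teaspoons until new granules keep their color, since sulfur content varies.
4. Refrigerate overnight and replenish if they darken, which signals remaining sulfur.
5. Check spike recovery and sulfur disappearance in a real extract, because the supporting evidence covers only solvent.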